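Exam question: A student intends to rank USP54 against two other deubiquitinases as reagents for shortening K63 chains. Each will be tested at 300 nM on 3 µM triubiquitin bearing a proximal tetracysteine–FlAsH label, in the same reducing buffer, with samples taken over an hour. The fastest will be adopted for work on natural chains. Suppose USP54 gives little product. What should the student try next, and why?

Model answer: The candidates are being tested with a detection chemical that will be absent from their eventual work. Giving all of them the same substrate appears fair, but proteins differ in their sensitivity to additives. A ranking obtained this way can reflect tolerance of the assay as much as catalytic ability.

USP54 is known to be impaired by FlAsH, so it competes at a disadvantage and might be rejected wrongly. The dye's attraction to thiols may explain this, although the mechanism has not been shown. Whether the other two suffer is unknown. Using more USP54 would produce stronger product bands without making the ranking valid.

The student should next repeat the digests on unlabeled triubiquitin, still at 300 nM enzyme, and stain with Coomassie. This gives rough rates straight away. For a fluorescent assay, the chains should be rebuilt with one cysteine in the proximal ubiquitin's C-terminal tail and reacted with 1.1 equivalents of TAMRA–maleimide. After a DTT quench, dialysis and size exclusion, each enzyme should be tested on these and on unlabeled chains under identical conditions. Only when the two substrates give matching time courses should the student adjust enzyme concentrations or trust a fluorescence ranking.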